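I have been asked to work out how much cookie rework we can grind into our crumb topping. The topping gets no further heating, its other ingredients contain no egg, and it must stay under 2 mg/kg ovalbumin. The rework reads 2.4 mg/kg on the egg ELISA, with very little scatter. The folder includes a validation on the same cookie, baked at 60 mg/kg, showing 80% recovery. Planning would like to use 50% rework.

My maximum fraction is 2 divided by the rework's true content, so any error in that content goes straight into the recipe. Using the folder, I get 3 mg/kg and an allowance of two thirds. But that validation sits far above my sample. Recovery can slide to about 40% at a few mg/kg in the very same cookie, which would mean 6 mg/kg and only one third. Planning's blend would then fail. The low scatter tells me only that any bias is repeatable.

I cannot assume 40% either, since support for it is narrow and the cause is unknown. I need cookies with egg added to the dough at 0, 1, 2, 4 and 10 mg/kg of baked weight, which spans both the limit and the likely rework content. A diluted premix will spread it evenly. I will extract each several times alongside the rework and interpolate between the two readings that enclose 2.4, adding a higher level if necessary. After checking the curve with an independent bake, I will divide 2 by the content plus its uncertainty. Until then, the rework stays on hold.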